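Dear colleague,

How much can you tell about an object from its edge? In bird tissue, a blood vessel stuffed with small parasite stages can pass for one giant stage in a capsule. Pathologists overcount the giants unless they look for signs of a vessel, such as a lining, branches and enclosed red cells.

Gas detectors that map radioactive grains have a comparable weakness. Air pockets in the specimen make convincing hotspots, probably through discharge, and moving the specimen doesn't expose them because they travel with it. In each case something unrelated supplies the expected shape, and only a property that differs can unmask it.

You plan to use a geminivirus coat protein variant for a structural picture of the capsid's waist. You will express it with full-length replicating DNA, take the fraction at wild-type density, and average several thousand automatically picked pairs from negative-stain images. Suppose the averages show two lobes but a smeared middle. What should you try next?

Before collecting more images, ask what the picker is accepting. Like the packed vessel, a pair may be a group of smaller units, in this case a double of two isometric shells, probably linked by DNA. With full-length DNA, these can be plentiful even when the protein cannot make the geminate interface. And like moving the specimen, checking density is a test that the mimic passes. Poor alignment could also blur your averages, but you risk spending months refining a waist that isn't there.

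Prepare wild type identically and score the raw particles blind. Separate pairs with two rounded outlines from those with a straight, full-width junction, average each group, and compare them with a known geminate structure. If only wild type has straight junctions, your variant disrupts the interface and cannot supply the picture. Count and carry forward as geminate only the particles with that line.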